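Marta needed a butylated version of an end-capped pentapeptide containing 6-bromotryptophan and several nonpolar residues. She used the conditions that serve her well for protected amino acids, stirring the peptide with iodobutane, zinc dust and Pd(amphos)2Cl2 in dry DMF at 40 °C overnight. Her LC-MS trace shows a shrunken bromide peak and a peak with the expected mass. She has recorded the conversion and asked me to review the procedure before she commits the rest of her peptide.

Change the solvent to 3:2 DMF/DMSO before scaling up. Hydrophobic pentapeptides can dissolve poorly in neat DMF, and poor solubility goes with stalled coupling and heavy loss of bromine. Warming or extra reagents are unreliable remedies. DMSO dissolves these peptides and the reaction tolerates it, but it works best as the minority solvent, possibly because it coordinates the metals.

Marta should check dissolution at her working concentration. A 3:1 mixture can also work, even with a little solid remaining. The evidence for these ratios is thin, so she should try both on a small scale, with a neat DMF control if she can spare the peptide.

1. Stir zinc dust in 2% aqueous HCl for about four minutes, then wash it quickly with water, ethanol, acetone and dry ether. Dry it under vacuum at 100 °C for one hour, store it under argon, and redry it for 30 minutes before use.
2. Dissolve the peptide in the anhydrous mixture and degas it with argon for 30 minutes.
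3. Put 4.4 equivalents of zinc and 10 mol% Pd(amphos)2Cl2 in a vial under argon.
4. Add solvent, four to five equivalents of iodobutane and then the peptide solution.
5. Purge for five minutes, seal, and stir vigorously at 40 °C for 24–48 hours.
6. Cool, centrifuge, purify by reversed-phase HPLC and check purity by NMR.

Her conversion figure also needs another look, because peptide that has merely lost its bromine counts as converted. She should integrate product, starting bromide and debrominated peptide separately at 220 nm, looking for the last at 78 Da below the bromine-79 starting material. A good run gives 80–90% product and under 10% debromination. If hers falls well short, she should revisit solubility and dryness before adding anything more.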